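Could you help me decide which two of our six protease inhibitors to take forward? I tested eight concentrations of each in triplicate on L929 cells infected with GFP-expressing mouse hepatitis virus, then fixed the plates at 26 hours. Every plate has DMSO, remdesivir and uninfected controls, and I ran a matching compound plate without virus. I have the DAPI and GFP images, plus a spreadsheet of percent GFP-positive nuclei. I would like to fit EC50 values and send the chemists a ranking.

Cells fused by this virus lose GFP quickly as they die, and some remain attached as dark clusters of nuclei. Fluorescence peaks at roughly 20–24 hours, so your spreadsheet may list infected cells as uninfected. DMSO wells probably lose the most signal because their infection is furthest along. Since they anchor every curve, your EC50 values and perhaps your ranking could shift. Rescore the images before fitting.

1. Segment DAPI, relaxing the upper size limit so that large clumps survive.
2. Make a GFP mask with a threshold taken from uninfected wells.
3. Find syncytia without using the green channel. Join neighbouring nuclei with SplitOrMergeObjects in CellProfiler and keep clusters above a minimum size. Tune distance and size to capture syncytia you have marked by hand, dark ones included, while detecting almost none in equally dense uninfected wells. Check your virus-free plate for compound-induced clumping.
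4. Tabulate nuclei, GFP area, syncytium count and cluster area per imaged area. Counts alone can drop when syncytia merge.
5. Score each well as the fraction of nuclei inside either mask, counting each once. If fused nuclei are inseparable, use DAPI-positive area everywhere.
6. Convert scores to inhibition with 100 × (DMSO − treated) / (DMSO − uninfected), using each plate's control means.
7. Fit four-parameter logistic curves and compare EC50 values with their confidence intervals.

Choose potent compounds that reduce both GFP and syncytia while maintaining cell number, as remdesivir should. A dim well full of syncytia suggests advanced infection or quenching, while a dim, sparse well suggests toxicity or detachment.

The size of the GFP bias is not established, and the combined score needs validating on your images. Overlay the masks and measure the share of dark syncytia at each dose. If much of the DMSO monolayer has detached, rescoring cannot restore it, so repeat with earlier fixation.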